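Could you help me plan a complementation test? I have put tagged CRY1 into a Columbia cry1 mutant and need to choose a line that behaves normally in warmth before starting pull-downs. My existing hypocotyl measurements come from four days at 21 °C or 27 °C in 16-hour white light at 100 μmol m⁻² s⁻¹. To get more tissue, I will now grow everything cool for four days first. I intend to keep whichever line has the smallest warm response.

That rule could select a line that fails to complement. On your old schedule, CRY1 masks the warm response, so restoring it should reduce the percentage. After cool pre-growth, expect wild type to reach three to four times its control length while cry1 only doubles. Rescue should then increase the percentage.

1. Fix schedule, brightness and photoperiod as one decision. Your long days at 100 suit four days at 21 °C followed by four with half the plates at 27 °C. For warmth from germination, use about 10, where cry1 also trails wild type. Eight-hour days can give a strong wild-type response at 150 without pre-growth, but you would need to establish the mutant's behavior afresh.

2. Run Columbia and untransformed cry1 at several intensities on the intended schedule. If only the mutant responds well in long days, lower the light or include the cool start. Compare short and long days too, as their effects vary among setups.

3. Score three biological replicates with at least 30 seedlings per group. Use mean lengths to calculate 100 × (L27 − L21)/L21, and divide each line's value by Columbia's. Choose a line with a ratio near one that also matches Columbia's actual lengths, because tall controls depress percentages.

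4. Include pif4 and phyB. After transfer in white light, the former should hardly respond, and the latter should give around a third of Columbia's response.

5. To check phytochrome signaling apart from your transgene's blue-light activity, grow seedlings for four days in continuous monochromatic red at 10. Wild type should more than double, with a smaller gain if you use short days. Under continuous red, phyB is the nearly unresponsive control and pif4 retains about two fifths.

The reversal is unexplained and has not been established across alleles or laboratories, so let your parental controls define rescue. Even successful rescue will not show that CRY1 directly promotes warm signaling.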